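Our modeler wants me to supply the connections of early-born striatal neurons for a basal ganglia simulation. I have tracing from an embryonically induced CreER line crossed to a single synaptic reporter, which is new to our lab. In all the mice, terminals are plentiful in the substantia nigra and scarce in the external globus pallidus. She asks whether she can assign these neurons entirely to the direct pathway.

That would set their indirect pathway contribution to zero, and I don't know that our reporter can show indirect pathway neurons. If it barely labels them, a mixed population would look direct in every mouse. I will test the reporter under conditions known to tag those neurons abundantly. If the pallidum stays faint, our images cannot exclude them. I will also repeat our induction with a reporter at another locus, holding driver, dose and timing constant. Meanwhile, she should enter the nigral connection as detected and the indirect contribution as unknown.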